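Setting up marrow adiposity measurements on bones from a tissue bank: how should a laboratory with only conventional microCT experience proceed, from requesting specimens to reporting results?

I would start with histology as the main measurement and pilot contrast-enhanced microCT alongside it, because conventional scans do not reliably separate fat from other marrow. Assuming the bones are human, request formalin-fixed cores from one consistent anatomical site, plus a few spares. Ask for age, sex, BMI, diagnoses, medications, time to fixation and storage and transport history, and settle ethics and transfer agreements early. Processing matters most, since solvents remove lipid and freezing damages morphology. Paraffin blocks remain suitable for histology.

Scan the mineralised specimens first for bone architecture. Then decalcify in EDTA, cut 5 µm paraffin sections at three or more levels and stain with H&E. Measure adipocyte area fraction, size and density blind, for example using MarrowQuant in QuPath.

For three-dimensional measurements, try a polyoxometalate contrast agent on small wet cores, which shows bone and adipocytes together without decalcification. Osmium gives stronger contrast, but it is highly toxic, requires decalcification and penetrates large specimens poorly. Validate either against histology on about five spares, checking that staining reaches the centre. For large intact bones, water-fat MRI is more practical.

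If you instead use osmium on banked mouse tibiae, check every bone's cross-sections for a ruptured proximal cortex. Escaped marrow lowers proximal and total fat even when distal staining looks normal, so take those values only from intact bones. Long storage and air transport are suspected but unproven causes, so request recent specimens where possible.

Report fat relative to marrow area or volume, with the donor as the statistical unit. Include region boundaries, storage, voxel size, thresholds and repeatability, following the International Bone Marrow Adiposity Society's reporting guidelines.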